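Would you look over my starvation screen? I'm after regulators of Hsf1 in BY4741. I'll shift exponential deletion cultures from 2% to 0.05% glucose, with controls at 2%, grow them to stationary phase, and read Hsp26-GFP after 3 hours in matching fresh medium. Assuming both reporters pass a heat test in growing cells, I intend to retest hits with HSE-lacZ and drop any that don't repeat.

Don't let lacZ reject hits yet. Starvation can raise Hsp26-GFP in this strain while lacZ responds poorly, despite both detecting heat. The evidence is thin and labs disagree, so compare both in three wild-type cultures at your intended phase, using mock and two low-glucose levels, sampled early and late. Include heated exponential controls. Hsf1 dependence needs its own test, so first try measuring HSP26 mRNA and mutating its promoter's heat shock elements. Keep your confirmation rule if both detect starvation under the same conditions. If only GFP does, choose hits by GFP.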